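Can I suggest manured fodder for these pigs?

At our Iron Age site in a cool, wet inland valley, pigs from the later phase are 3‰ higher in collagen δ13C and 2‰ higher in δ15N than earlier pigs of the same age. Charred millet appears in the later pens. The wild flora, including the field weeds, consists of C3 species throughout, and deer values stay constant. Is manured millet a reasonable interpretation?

Measure δ15N in the charred millet and compare it with an unmanured baseline, estimated from your deer by subtracting trophic enrichment. Grain well above that baseline, after allowing for charring, would support your reading.

A joint rise can mislead where animals could have eaten more wild C4 herbs. These can naturally exceed C3 herbs in δ15N, by around 2.3‰ in semi-arid northern China and roughly 1–5‰ according to species. There you would first subtract the offset multiplied by the increase in C4 fraction. Support for that offset is mixed, so it needs checking against local unmanured plants wherever it is used.

Your wild flora is all C3, however. There was no wild C4 forage to eat, so there is nothing to subtract, and millet is the evident source of the carbon shift.

Go ahead as usual. Estimate millet intake from δ13C, report the full 2‰ rise with its uncertainty, and see whether the grain values can account for it. Manured millet is a reasonable proposal, bearing in mind that pigs can also gain δ15N from animal scraps.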